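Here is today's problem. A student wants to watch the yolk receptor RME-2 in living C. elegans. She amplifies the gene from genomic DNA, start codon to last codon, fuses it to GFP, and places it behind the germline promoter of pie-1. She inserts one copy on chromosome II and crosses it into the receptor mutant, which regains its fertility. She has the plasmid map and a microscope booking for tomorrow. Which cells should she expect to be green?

Expect oocytes, and probably the intestine too. You may have reasoned that the promoter gives germline and translational control narrows that to oocytes. But she cloned the introns as well, and introns can carry enhancers. Sites for GATA factors, which drive intestinal transcription, may switch on even a single copy in the gut. That explanation is untested, and we don't know how common or strong the effect is.

So have her list every native piece and scan both intron strands for GATA sites. Chance gives about 2Lp hits, for intron length L and match probability p per position, so hits only suggest where to look.

Tomorrow she should photograph whole worms, including long exposures. Yes, gut granules glow anyway. She must subtract the mean gut intensity of age-matched untagged worms, imaged identically, and compare the remainder with their spread. An excess specific to the GFP channel that recurs in independent insertions is probably real. And the restored fertility? That shows the protein works, without showing where it is made.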